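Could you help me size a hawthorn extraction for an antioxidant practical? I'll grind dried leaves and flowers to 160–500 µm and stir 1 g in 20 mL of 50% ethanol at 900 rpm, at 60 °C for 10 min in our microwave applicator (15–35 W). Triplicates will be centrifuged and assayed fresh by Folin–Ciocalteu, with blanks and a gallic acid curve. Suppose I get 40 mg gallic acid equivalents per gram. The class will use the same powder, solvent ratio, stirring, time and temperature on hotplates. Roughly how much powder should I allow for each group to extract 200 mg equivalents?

Scaling from a measured yield assumes that the hotplate extracts about as well as the microwave. Ordinary stirred extraction was developed for dried, milled plant material, and relies on short diffusion paths, easy wetting and reasonably stable solutes. Hawthorn leaves and flowers ground to 160–500 µm fit that description. They are thin tissues whose membranes have been damaged by drying, and warm 50% ethanol dissolves their flavonoids and procyanidins well.

One concern is that microwaves might destroy polyphenols, making 40 mg/g a misleading benchmark. That would require substantial overheating, which is unlikely at 15–35 W in 20 mL stirred at 900 rpm. Ten minutes at 60 °C is mild for these compounds, and the hotplate imposes much the same exposure. Folin–Ciocalteu also measures total reducing capacity, so modest changes in composition would barely register. Any loss is probably a few percent at most, and would make the allowance slightly generous.

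Conversely, microwaves might release more by rupturing cells. That advantage is greatest when water-rich tissue heats faster than its surroundings. Here the solvent itself absorbs strongly, stirring evens out the temperature, and grinding has already opened much of the tissue. A hotplate shortfall of roughly 10–20% is conceivable, but a severalfold difference is unlikely, provided that the larger volume actually spends ten minutes at 60 °C.

The yield should therefore transfer approximately, and 200 mg divided by 40 mg/g gives about 5 g of powder in 100 mL of 50% ethanol per group. Allowing 6 g in 120 mL gives a nominal 240 mg, a sensible margin for slightly slower extraction or liquid left in the solids. The solvent should be preheated, the flask covered, and the temperature measured in the liquid.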